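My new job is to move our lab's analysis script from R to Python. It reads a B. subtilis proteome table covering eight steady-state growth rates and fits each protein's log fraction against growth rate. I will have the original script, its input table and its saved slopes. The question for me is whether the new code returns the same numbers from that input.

Do I need more datasets? I would if I were claiming how these proteins respond to growth, since slopes often differ between experiments, even in direction. But I am only checking that two programs do the same arithmetic. Whatever noise or biology is in the table reaches both equally.

I'll match the filtering, zero handling and log base, run the port, and compare slopes and standard errors gene by gene. If they match to numerical precision, I'll sign it off using this one table.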